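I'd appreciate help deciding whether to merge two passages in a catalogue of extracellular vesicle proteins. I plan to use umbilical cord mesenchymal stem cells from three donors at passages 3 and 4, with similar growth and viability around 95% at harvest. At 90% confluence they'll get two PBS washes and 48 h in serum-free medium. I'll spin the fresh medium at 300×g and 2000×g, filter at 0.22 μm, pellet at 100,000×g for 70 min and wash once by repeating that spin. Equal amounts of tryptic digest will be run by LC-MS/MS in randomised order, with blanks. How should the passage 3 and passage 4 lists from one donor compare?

The proteins begin in cells from the same donor, one passage apart. Senescence or increased death could alter what is released, but it would take a substantial change in cell state to rewrite the list. Similar growth and about 95% viability at such early passages make that unlikely. Both cultures also experience the same 48 hours without serum.

In the medium, vesicles mix with secreted proteins and any serum that survived the washes. The slow spins remove cells and debris, and the filter removes larger vesicles along with some small ones. Ultracentrifugation leaves further vesicles in the supernatant, and the wash sacrifices more while reducing soluble contamination. Some matrix proteins, aggregates and bovine proteins will remain. These steps define the catalogue as that of a preparation enriched in small vesicles, but they act alike on both passages. To separate the lists, recovery would have to differ greatly in composition, whereas the likeliest difference is in total yield, which equal digest loading largely removes.

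At the mass spectrometer, abundant peptides are detected reliably, while scarce ones fall above or below the identification threshold from run to run. Even repeat injections therefore give different lists. This is probably the main source of proteins found in only one passage, and it would suggest biology only if the same well-supported proteins changed in the same direction across donors. Randomised order and blanks address drift and carryover.

The two lists should overlap extensively, with a rough expectation of 70 to 90% of identifications shared and nearly all abundant proteins in common, typically including CD63, CD81, syntenin, ALIX and annexins. Differences should lie mainly among faint proteins identified by one or two peptides. Merging passages 3 and 4 for a catalogue is reasonable, with the false discovery rate controlled across the combined search, bovine matches flagged, and the donor and passage of each identification retained.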